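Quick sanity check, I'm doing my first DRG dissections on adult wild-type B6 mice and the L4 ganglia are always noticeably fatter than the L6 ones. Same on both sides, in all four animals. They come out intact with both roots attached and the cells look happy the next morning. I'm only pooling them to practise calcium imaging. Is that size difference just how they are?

Yes, that's normal. In B6 mice, L3 and L4 supply most of the sciatic nerve, with a smaller contribution from L5, so L4 holds many more neurons to serve the hindlimb. L6 mainly serves the pelvic and perineal region and is noticeably smaller. A symmetrical difference in every animal, with intact ganglia and healthy cultures, is just what you'd expect.

Pooling them is fine for practice. If you want more cells per mouse, take L3 to L5 from both sides and add some thoracic ganglia. Trimming the roots close to each ganglion before digestion cuts down myelin debris, and plating in a small central drop on the coated coverslip gives you more neurons per field. End each imaging run with a brief pulse of about 50 mM KCl to identify the live, excitable neurons.

When you move on to real experiments, keep the levels consistent between animals, since the mix of neuron types varies with the tissue they supply.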